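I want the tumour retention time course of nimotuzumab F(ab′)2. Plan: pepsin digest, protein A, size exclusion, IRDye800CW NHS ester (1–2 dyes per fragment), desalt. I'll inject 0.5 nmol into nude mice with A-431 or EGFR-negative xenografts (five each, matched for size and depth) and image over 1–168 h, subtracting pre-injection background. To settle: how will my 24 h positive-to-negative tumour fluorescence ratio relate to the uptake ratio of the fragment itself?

The NHS ester attaches IRDye800CW to lysines and N-termini through stable amide bonds. At 1–2 dyes per fragment there is little self-quenching, so background-subtracted fluorescence is approximately proportional to the amount of labelled fragment delivered. Matching tumour size and depth makes optical attenuation largely cancel in the ratio.

Could the dye block the binding sites and lower uptake in A-431? That would require much of the label to land in or beside them. An F(ab′)2 has roughly 50–60 amines, most well away from those sites. With only one or two modified, few molecules should have an impaired arm, even allowing for unequal reactivity, and very few would lose both. That is too little to shift the comparison much against the variation between mice.

The 24 h fluorescence ratio should therefore approximate the fragment's own uptake ratio, with A-431 clearly higher. A threefold fluorescence ratio would mean roughly threefold total uptake, with the negative tumour representing blood pool and nonspecific retention.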